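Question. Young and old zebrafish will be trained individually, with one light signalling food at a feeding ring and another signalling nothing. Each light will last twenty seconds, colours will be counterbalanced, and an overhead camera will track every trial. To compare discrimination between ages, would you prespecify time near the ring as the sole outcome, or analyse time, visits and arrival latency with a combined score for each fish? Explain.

Model answer. A sole outcome is attractively simple, but it applies one narrow detector to groups that may display the same property differently. Identical measurement is then no guarantee of fairness, because the group with more of the poorly detected form reads low. In microscopy, staining every dish with the same membrane dye can selectively undercount protrusions on cells that make very thin ones, possibly because the dye enters some membranes less readily.

Time near the ring mainly detects hovering. Should either age tend to dart in and out, or merely arrive earlier, its learning would be understated and a difference in habit reported as a cognitive one.

The second option is safer. Among identically trained rats, discrimination appears variously in time, entries or latency, and the clearest measure changes with cohort and practice. Whether fish do likewise needs checking in their individual curves. Record all three per trial, reversing latency as twenty seconds minus arrival time. Convert each to z-scores within each fish, pooling lights and sessions, and fit that fish's first principal component, with approach positive. Prespecify tests of age × cue and age × cue × session on these scores. Since the method's false-positive rate is untested, present it as a supplement, and report all three raw measures whatever they show.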